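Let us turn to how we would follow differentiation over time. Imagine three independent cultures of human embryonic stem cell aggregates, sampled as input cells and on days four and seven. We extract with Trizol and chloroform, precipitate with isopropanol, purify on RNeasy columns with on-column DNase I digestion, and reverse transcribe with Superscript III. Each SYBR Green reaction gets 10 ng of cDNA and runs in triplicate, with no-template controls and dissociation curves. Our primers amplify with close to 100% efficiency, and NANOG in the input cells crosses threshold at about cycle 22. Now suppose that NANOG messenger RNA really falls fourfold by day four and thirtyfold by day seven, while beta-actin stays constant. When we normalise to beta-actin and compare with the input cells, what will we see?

We will see NANOG fall to about 0.25 of its input level on day four and about 0.033 on day seven, closely matching the real changes.

Because the product doubles each cycle, a fourfold fall delays threshold crossing by two cycles and a thirtyfold fall by about 4.9. NANOG therefore moves from cycle 22 to about 24 and then 27, while beta-actin stays put and corrects for small loading differences.

We might ask whether genomic DNA could flatten this decline, particularly as NANOG has processed pseudogenes. To matter, it would have to rival the day-seven signal. However, Trizol partitions most DNA away from the RNA, and the column and DNase treatment remove nearly all the remainder. Such traces would typically cross threshold in the thirties or later. Even a background at cycle 33 would add only about 2% to a signal at cycle 27, which is less than ordinary replicate scatter.

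Across our three cultures, we should thus obtain ΔΔCt values close to 2 and 4.9.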